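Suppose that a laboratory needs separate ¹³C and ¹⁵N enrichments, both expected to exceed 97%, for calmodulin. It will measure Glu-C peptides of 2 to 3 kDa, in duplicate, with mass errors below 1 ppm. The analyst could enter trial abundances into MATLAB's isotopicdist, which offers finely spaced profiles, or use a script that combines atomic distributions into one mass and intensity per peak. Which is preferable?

One option takes a tool designed around natural material to the far end of the abundance scale. In any such move, approximations that were harmless may cease to be so. Closely spaced output gives no protection, since spacing says nothing about whether a curve is correctly positioned.

Position is crucial in this case. Less carbon label and more nitrogen label can produce almost the same envelope as the reverse, and the distinction rests mainly on 6.3 mDa, or about 2.5 ppm in these peptides. With only its abundances changed, isotopicdist can displace highly labeled peptide peaks by more than 5 ppm. The evidence is limited, the direction is unspecified, and inherited natural-abundance settings are only the probable cause. An error of that size nevertheless swamps the distinction being sought.

The analyst should choose the script, which is a direct centroid calculator like emass. For each nominal mass, it sums over contributing pairs with probabilities p and q, giving abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P. Its fully labeled mass should first be verified by hand to well within 1 ppm. Both enrichments can then be searched in steps refined to 0.1 percentage point, with peaks matched within 1 ppm.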